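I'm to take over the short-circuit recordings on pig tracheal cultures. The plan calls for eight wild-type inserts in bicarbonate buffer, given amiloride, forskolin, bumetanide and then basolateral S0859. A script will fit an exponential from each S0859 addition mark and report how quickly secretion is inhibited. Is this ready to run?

The script assumes that every change after the drug belongs to the drug's target. But a compound can disturb something else that contributes to the reading, and the analysis then lumps the two together. I remember this from honey testing: catalase is added to destroy peroxide, yet it also eases growth inhibition by methylglyoxal, for uncertain reasons, and inflates peroxide's share.

What else could move my current? In human bronchial cultures, S0859 produces a small transient rise even with CFTR blocked. CaCCinh-A01 inhibits it, so it's probably calcium-activated chloride secretion. In pig cells that's only a suspicion, but it would hide the start of the fall and distort every time constant.

Before running, I'll put matched inserts through the sequence with CFTRinh-172, comparing S0859 with vehicle, and note how long any rise lasts. Subtracting that trace is tempting, but it would have to return to baseline. S0859 still lowers current in CFTR-knockout pig cultures, so I could well be subtracting real inhibition. CaCCinh-A01 is an option only if it removes the rise while sparing cAMP-stimulated current.

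My default will be to start fitting after any transient, then shift the start later to check stability. If the transient covers most of the decline, I'll report plateau inhibition alone.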